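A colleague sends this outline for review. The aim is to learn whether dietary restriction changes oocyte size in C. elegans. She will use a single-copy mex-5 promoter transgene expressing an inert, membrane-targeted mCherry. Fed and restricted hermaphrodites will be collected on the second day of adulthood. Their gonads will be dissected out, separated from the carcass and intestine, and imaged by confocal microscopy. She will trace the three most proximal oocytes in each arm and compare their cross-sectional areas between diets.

This marker suits the job, and choosing it by its promoter is enough.

A germline promoter does not always confine a product to the germline. Single-copy genomic rme-2 driven by mex-5, for instance, can also give signal in the intestine. That matters when a conclusion depends on the protein being only in germ cells, as in tissue-specific rescue, or when gut fluorescence falls within the region being measured. Such work calls for comparing the gut with age-matched untagged animals before interpreting anything.

Here the gonads are imaged apart from the intestine, so no gut signal can overlap the measurement. The marker is inert and only outlines cells that she can recognize by shape and position. Even if the intestine made some of it, by whatever mechanism, the traced areas would be the same.

She can proceed as follows.

1. Synchronize the animals and split them between the two diets, keeping temperature and handling alike.
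2. Dissect both groups at the planned age in the same buffer, and keep the delay before imaging short and consistent, since osmotic changes can alter cell size.
3. Mount the isolated gonads with a spacer so that the coverslip does not flatten them. Exclude torn arms by a rule set in advance.
4. Collect stacks through the proximal oocytes at the same magnification and step size, with exposure sufficient to show the membranes clearly.
5. Code the files to hide the diet, and trace each oocyte in the plane where its area is largest.
6. Compare oocytes at matching positions, treating the animal as the unit of analysis, and repeat with independently grown populations.

Neither a redesigned transgene nor a survey of intestinal expression would change her answer. I approve the plan with the marker she has chosen.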